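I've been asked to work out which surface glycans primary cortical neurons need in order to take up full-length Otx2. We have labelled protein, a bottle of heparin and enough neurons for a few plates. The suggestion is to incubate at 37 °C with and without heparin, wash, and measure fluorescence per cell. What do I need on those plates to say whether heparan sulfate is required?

One heparin concentration could fool me. In CHO cells at 37 °C, long heparin chains block one cationic protein at high doses but increase its measured uptake as much as fivefold at low ones. A different cationic peptide is inhibited even at low doses, so I can't calculate the direction from proteins per chain. Otx2 in neurons could go either way. I'll try zero heparin and about 25, 8, 3 and 1 proteins per chain, adding more if nothing inhibits. My verdict on heparan sulfate will come from separate, heparin-free wells comparing heparinase-treated and untreated neurons.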